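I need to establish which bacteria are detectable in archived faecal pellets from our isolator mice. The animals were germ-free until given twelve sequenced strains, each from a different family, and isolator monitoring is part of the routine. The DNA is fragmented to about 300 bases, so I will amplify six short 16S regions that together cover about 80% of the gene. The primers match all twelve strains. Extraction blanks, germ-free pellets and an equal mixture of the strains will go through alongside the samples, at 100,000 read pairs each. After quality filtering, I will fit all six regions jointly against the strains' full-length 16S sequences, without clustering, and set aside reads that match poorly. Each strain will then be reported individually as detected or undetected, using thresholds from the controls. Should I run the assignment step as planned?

Short reads become ambiguous when two organisms share the sequence being read. My twelve strains belong to twelve different families, so their 16S genes should differ at many positions across six regions. Even if one region is uninformative for a pair, the joint fit can use the other five. A few sequencing errors will not turn one family into another, and clustering would add nothing to that separation.

Could a strain be called present because of someone else's DNA? Fitting to a restricted reference can force an outsider's reads onto its nearest listed relative. Here, though, the animals began germ-free, received known strains and lived in monitored isolators, so I have unusually good grounds for trusting the list. Poor matches are set aside, which deals with most unrelated organisms and chimeras. Reagent DNA should appear in the extraction blanks, and dead bacteria from sterilised food should appear in the germ-free pellets. Those controls, which also reveal stray reads between libraries, are the right basis for my thresholds.

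A strain could also be present and yield no reads. Primer mismatch is excluded by the sequences, and short amplicons suit DNA broken to about 300 bases. Six regions give each strain several chances to be seen, while the equal mixture tests whether all twelve come through the procedure and are assigned correctly. Differences in lysis and gene copy number would distort proportions, but they matter much less for detection. A very rare strain may still be missed at 100,000 read pairs, which is why my negative category is undetected and makes no claim of absence.

A broad database would introduce many near-identical relatives that these mice never received, making assignment more ambiguous for little gain. The remaining possibility, an unnoticed contaminant closely resembling one of my strains, is too remote to justify redesigning the analysis.

I am confident that the method can resolve this community. I will run the assignment as planned and report each of the twelve strains individually.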